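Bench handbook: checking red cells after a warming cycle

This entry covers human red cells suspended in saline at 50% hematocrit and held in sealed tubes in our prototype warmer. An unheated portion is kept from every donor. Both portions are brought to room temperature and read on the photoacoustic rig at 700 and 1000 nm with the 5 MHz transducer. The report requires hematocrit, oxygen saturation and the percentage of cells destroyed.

1. Spin an unheated aliquot to obtain hematocrit H0. Without this baseline, damage is indistinguishable from a low starting hematocrit.
2. Mix unheated suspension with its fully lysed, clarified counterpart to cover 0–30% lysis. The method has had little testing, so each donor needs standards.
3. Fix the geometry and divide peak-to-peak amplitudes by fluence and gain, so that readings are comparable.
4. Solve Pi = εHb(λi)·a + εHbO2(λi)·b for both amplitudes, where ε denotes extinction coefficients. Apparent hemoglobin is T = a + b.
5. Using the unheated value T0, calculate intact hematocrit as H0·T/T0 and lysed fraction as 1 − T/T0. **Never report T as total hemoglobin.** Although sealed tubes lose none, T declines roughly in proportion to the cells destroyed.
6. Correct lysis against your standards, because high values tend to be overstated. Run replicates, because a few percent may be undetectable.
7. Report saturation as b/T, in which the shared loss mostly cancels. Verify it separately, since it can read 10–20 points low.
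8. Assay total hemoglobin independently, because any discarded with debris would imitate lysis.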